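Any purification can change the composition of a sample, because the property that decides what gets removed may also vary among the things you want to measure.

Take a lipid chemist who shakes an extract with hexane and watery methanol to get rid of fat. Phospholipids stay in the methanol, but ceramides partly follow the fat into the waste, probably because water makes methanol a poorer solvent for them. The spectrometer then faithfully reports a distorted mixture.

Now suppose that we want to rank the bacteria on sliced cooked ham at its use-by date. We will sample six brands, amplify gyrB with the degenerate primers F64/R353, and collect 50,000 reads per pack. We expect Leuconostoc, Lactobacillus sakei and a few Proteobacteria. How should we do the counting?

If we accept only gyrB, we have performed a hexane wash on the computer, and Leuconostoc is our ceramide. You couldn't guess that from the analogy. You have to know that these primers also amplify a sister gene, parE, which gives 60–90% of Leuconostoc reads and only about 30% of L. sakei reads. Leuconostoc could be first in the pack and second on our list.

The chemist needs the wash, but we can simply keep both layers. Put both genes in the reference. Add each species' gyrB and parE reads, and divide by all reads of the two genes. Don't halve the sums, because pooling doesn't inflate these species, and confirm close rankings by qPCR.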